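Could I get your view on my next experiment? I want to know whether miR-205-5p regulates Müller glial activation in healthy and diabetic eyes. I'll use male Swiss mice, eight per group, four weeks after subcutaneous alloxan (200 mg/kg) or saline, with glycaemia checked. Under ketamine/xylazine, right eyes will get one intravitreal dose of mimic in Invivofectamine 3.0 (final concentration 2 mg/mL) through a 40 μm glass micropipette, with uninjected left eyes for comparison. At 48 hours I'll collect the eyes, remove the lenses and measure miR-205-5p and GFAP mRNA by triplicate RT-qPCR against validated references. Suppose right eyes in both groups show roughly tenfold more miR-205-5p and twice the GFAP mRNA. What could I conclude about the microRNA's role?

You could conclude that the injection as a whole raises GFAP mRNA in healthy and diabetic eyes, but you couldn't say that miR-205-5p is responsible.

I'm thinking about what differs between the two eyes. The right gets a puncture, a brief pressure rise, a lipid carrier and a load of double-stranded RNA, as well as the particular sequence you care about. The left gets none of those. Could they plausibly double GFAP by themselves? Yes, because GFAP induction is a standard Müller cell response to retinal injury and inflammation, it can reach severalfold, and 48 hours is well within that response. Your fine pipette should limit mechanical damage, but it does nothing about a reaction to the lipid or RNA.

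Does the tenfold rise in miR-205-5p help? It is consistent with mimic being in the eye, but qPCR also counts material in the vitreous or trapped in endosomes, so it doesn't establish activity in Müller cells. And seeing the same GFAP response in both groups doesn't settle it, because both underwent the same procedure. The fellow eye controls well for glycaemia, anaesthesia and animal variation, but it has had no local insult.

I'd inject the comparison eye with a chemistry-matched non-targeting mimic, using the same Invivofectamine concentration, RNA dose and volume, and randomize which side gets which. Keep some uninjected eyes in additional animals to measure the procedure's own effect. I'd also dissect the retina for RNA and stain some sections, since astrocytes express GFAP too and you want to see it in radial Müller processes.

If GFAP is higher with miR-205-5p than with the control mimic, you have evidence that it promotes activation. But if the control injection triples GFAP, your twofold rise would mean that the microRNA is dampening the response. As designed, you can't even be sure of the direction.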